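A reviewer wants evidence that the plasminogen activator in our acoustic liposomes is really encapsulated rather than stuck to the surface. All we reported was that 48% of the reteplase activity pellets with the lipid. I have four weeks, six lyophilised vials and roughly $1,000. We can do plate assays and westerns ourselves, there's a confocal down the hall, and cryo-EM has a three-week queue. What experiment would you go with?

I'd do a PAI-1 protection plate assay, which should fit your budget. PAI-1 inhibits exposed reteplase, while small substrates can enter freeze-dried liposomes and report what's shielded. That also makes activity with and without Triton alone weak evidence.

1. Spend the first week finding a PAI-1 dose that inhibits free reteplase, with and without Triton, starting at two- to fourfold molar excess. Include empty liposomes with reteplase added outside, to show that adsorption alone doesn't protect it.

2. Use one vial as a pilot. Split it into untreated (A), PAI-1 (B), 0.5% Triton (C), and Triton then PAI-1 (D), allowing five minutes per addition. Read with a direct substrate such as Pefachrome tPA, since plasminogen can't enter.

3. The protected percentage is 100 × B/A. Substrate entry varies between preparations, so check yours. If C clearly exceeds A after correcting for Triton's effect on free reteplase, use 100 × [1 − (A − B)/C] with the corrected C.

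4. Repeat on three vials, from separate batches if possible, keeping two in reserve.

Activity that survives increasing PAI-1 but disappears in D and the surface control is your evidence. Run the washed pellet too, so that you can relate the result to your 48%, and be prepared to revise that figure downwards. Handle samples gently, since leakage will underestimate encapsulation.

If that's ambiguous, do protease protection by western, using the same controls with 1% Triton. Try proteinase K at 10 to 100 µg/mL for 30 minutes on ice, and choose the lowest dose that removes the surface control's band. Stop with about 5 mM fresh PMSF, then transfer straight into boiling sample buffer, because proteinase K works in SDS. Include a reteplase dilution series on each blot. Check that your antibody recognises reteplase, which lacks several domains of full-length tPA.

I'd skip the imaging. Confocal can't resolve which side of a bilayer the protein is on, and cryo-EM is unlikely to locate an unlabelled protein this small. If little is protected, call it liposome-associated in the revision.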